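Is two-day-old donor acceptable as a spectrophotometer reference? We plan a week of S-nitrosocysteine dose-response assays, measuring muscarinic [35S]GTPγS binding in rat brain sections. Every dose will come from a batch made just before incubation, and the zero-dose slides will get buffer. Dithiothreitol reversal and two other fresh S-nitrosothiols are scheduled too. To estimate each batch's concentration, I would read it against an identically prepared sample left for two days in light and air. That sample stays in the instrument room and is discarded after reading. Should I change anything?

The fading of S-NO absorbance tells you that the donor has gone, and says nothing about the biological activity of what remains. That matters when spent stock is applied to tissue as a negative control. S-nitrosocysteine left for two days in light and air almost abolishes receptor-stimulated binding in rat brain sections, so that use calls for a separate test against buffer and equally aged vehicle.

Your old sample never leaves the instrument room. You are using it only for its absorbance, and all your sections get fresh donor or buffer. It has no way to inhibit your assay, so you can follow the ordinary procedure.

1. Scan the old sample against buffer and confirm that the S-NO band near 335 nm has disappeared.

2. Make the day's donor and keep it dark. Dilute fresh and old samples equally, staying within the instrument's linear range.

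3. Read both at the S-NO peak and subtract the old reading from the fresh one. Divide the difference by the molar absorption coefficient of S-nitrosocysteine and by the path length, then multiply by the dilution factor to estimate the stock concentration.

4. Discard the reference and immediately prepare your doses from the fresh batch.

5. Apply the doses for 60 minutes during GDP loading, protected from light and without dithiothreitol. Give the zero-dose slides buffer for the same time.

6. Label for 90 minutes at 20°C, with and without agonist. Include 1 mM dithiothreitol at this stage for the reversal slides, and process the slides given your other two donors alongside them.

7. Subtract basal from stimulated binding at each dose, and plot the result relative to buffer.

You do not need extra slides for the old sample or an aged vehicle. Keep your reference and go ahead with the week as scheduled.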